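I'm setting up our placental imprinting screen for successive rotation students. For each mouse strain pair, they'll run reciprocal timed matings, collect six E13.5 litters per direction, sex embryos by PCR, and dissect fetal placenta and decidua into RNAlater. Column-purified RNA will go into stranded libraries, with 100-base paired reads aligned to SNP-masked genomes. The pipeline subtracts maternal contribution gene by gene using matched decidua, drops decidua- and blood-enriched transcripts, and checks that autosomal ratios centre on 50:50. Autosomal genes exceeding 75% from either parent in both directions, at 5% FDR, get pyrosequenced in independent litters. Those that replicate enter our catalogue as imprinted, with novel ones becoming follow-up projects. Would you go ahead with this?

Reciprocal crosses identify imprinting on the assumption that the RNA comes from the offspring's cells. That is nearly true of an embryo, but placenta also contains maternal cells. An inbred mother's cells carry only her allele, so their transcripts look maternally expressed in both directions.

Several other risks seem covered. Reciprocal matings separate strain effects from parental effects, SNP masking limits mapping bias, and restricting calls to autosomes avoids paternal X inactivation. Subtraction and filtering should also remove most of the signal from adhering decidua and circulating blood.

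What I doubt is whether those references represent every maternal cell inside the placenta. Maternal leukocytes lodged in its blood spaces, or decidual cells right against the trophoblast, may express genes that are scarce in bulk decidua and blood. Such transcripts would escape the filter and be undercorrected. If fetal expression is biallelic, maternal cells need to supply just over half of a gene's transcripts to push it past 75%, which a small population can do when fetal expression is low.

The remaining checks would not expose this. A few such genes would leave the autosomal average at 50:50, and pyrosequencing new litters from the same crosses would reproduce the same cell mixture. Paternally expressed calls are largely safe, but novel maternal calls could be enriched for artefacts, and those would become students' projects.

I would go ahead with one change: keep novel maternally expressed genes provisional until they pass a test that distinguishes the mother's cells from the fetus's maternal allele. Mate F1 females to inbred males and pyrosequence placentas from embryos homozygous at the candidate locus, where any untransmitted allele must come from maternal cells. Catalogue the gene only if that signal is too small to explain the bias and heterozygous littermates still favour the inherited maternal allele. I am fairly sure the loophole is real, though unsure how many genes it would affect.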